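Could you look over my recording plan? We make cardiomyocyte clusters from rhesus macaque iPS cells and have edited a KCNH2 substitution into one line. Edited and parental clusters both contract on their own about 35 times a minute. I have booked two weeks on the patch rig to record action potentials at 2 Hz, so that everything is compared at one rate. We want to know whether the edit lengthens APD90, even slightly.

Make unstimulated APD90 a planned endpoint alongside paced APD90, testing each at 0.025. Your edit could leave cells more depolarised late in diastole. A stimulus arrives before that drift develops, which is probably why pacing can hide real prolongation.

1. Record each cluster for 1–2 minutes without stimulation or holding current.
2. Pace at 1 Hz for about a minute, using 3 ms pulses at 1.2–1.3 times threshold, then go slower if intrinsic beating allows.
3. Keep 2 Hz as an extra and report the fraction captured. Long-APD clusters tend to fail first, making the remainder look alike.
4. Average ten or more consecutive stable beats for APD20, APD50, APD90, cycle length, amplitude, upstroke velocity, most negative voltage and take-off voltage just before the upstroke.

If only spontaneous APD lengthens and edited clusters beat more slowly, compare at overlapping cycle lengths. A slower upstroke, longer APD20 and depolarised take-off that normalises with pacing suggest a diastolic cause. This reasoning rests on limited human-cell evidence, so check hERG deactivation in your macaque cells.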